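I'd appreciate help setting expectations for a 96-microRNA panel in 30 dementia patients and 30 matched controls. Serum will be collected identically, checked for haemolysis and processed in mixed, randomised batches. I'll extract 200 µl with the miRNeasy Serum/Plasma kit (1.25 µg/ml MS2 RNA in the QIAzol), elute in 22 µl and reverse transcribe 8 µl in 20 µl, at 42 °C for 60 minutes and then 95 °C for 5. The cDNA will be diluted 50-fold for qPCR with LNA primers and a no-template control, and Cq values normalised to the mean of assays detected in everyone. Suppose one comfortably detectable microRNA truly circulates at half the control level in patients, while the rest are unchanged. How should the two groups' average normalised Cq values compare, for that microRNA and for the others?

I start from the fact that halving the template costs one cycle when amplification is close to fully efficient. Then I ask whether anything else separates patients from controls.

RNA recovery and carried-over phenol or guanidine will vary between tubes. A loss affecting all microRNAs equally shifts the target and the sample mean together, so normalisation removes it. Sequence-specific effects would not cancel that way, but they would have to track diagnosis by a sizeable fraction of a cycle to change the picture. With identical collection, MS2 carrier, haemolysis checks and randomised batches, I expect scatter without a group bias. The 50-fold dilution also applies to everyone, and this target is comfortably detectable.

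The one thing that does not cancel exactly is the target's own contribution to the normalising mean. If N assays make up that mean, it rises by 1/N of a cycle in patients. With, say, 50 assays, that is 0.02 cycles, leaving a target difference of 0.98 and shifting the others by 0.02 in the opposite direction, which is too small to matter.

Defining normalised Cq as the assay's Cq minus the sample mean, I therefore expect the affected microRNA to average about one cycle higher in patients, corresponding to half the abundance. The others should average essentially the same in both groups, apart from sampling noise.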